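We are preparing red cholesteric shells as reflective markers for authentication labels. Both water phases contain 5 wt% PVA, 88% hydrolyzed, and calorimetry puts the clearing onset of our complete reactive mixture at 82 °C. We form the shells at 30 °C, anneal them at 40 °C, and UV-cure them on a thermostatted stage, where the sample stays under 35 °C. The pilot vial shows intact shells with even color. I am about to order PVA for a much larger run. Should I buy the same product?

Yes, order the same grade. It is more surface-active than highly hydrolyzed PVA and suits your process.

The question to ask is whether the liquid shells ever become isotropic. With 5 wt% of an 80–89% hydrolyzed grade, shells can rupture seconds after cooling from that state into the cholesteric phase. A process involving that passage calls for at least 98% hydrolysis inside and outside. Your warmest step is 40 °C, however, which is 42 K below clearing, so the passage never occurs. You are also far from the last few kelvin below clearing, where this PVA allows anchoring to turn toward normal and focal conic domains to form.

Keep 5 wt% in both water phases and produce the shells at 30 °C as before. Anneal at 40 °C until the reflection is uniform, inspect an aliquot under the microscope, and then photopolymerize with the same temperature control to fix the texture. Staying cholesteric from production to curing is just what evenly reflecting markers need.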